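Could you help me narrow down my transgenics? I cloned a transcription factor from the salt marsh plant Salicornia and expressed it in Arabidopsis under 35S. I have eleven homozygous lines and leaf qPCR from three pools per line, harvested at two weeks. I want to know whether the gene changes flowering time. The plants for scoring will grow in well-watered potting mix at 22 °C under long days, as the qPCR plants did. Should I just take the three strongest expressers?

Yes, take those three. A ranking from untreated plants can mislead when the phenotype is scored under stress, because the treatment may alter promoter activity or RNA stability and remove much of the transcript. Your gene comes from a salt marsh species, but your plants will flower without stress, in the conditions where you measured expression. Your existing data are the right basis for choosing.

1. For each pool, subtract the mean reference Ct from the transgene Ct. Average these differences within each line and keep the three lowest, making sure that they come from independent transformation events.
2. Sow them alongside wild type, using seed of similar age, and randomize pot positions across the shelves.
3. Record days to bolting and rosette leaf number at bolting. Leaf number helps distinguish a change in the floral transition from generally slower growth.
4. Compare each line with wild type, and look for a shift shared by independent lines, since one unusual line could reflect its insertion site.

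This question calls for no additional salt treatment or qPCR.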